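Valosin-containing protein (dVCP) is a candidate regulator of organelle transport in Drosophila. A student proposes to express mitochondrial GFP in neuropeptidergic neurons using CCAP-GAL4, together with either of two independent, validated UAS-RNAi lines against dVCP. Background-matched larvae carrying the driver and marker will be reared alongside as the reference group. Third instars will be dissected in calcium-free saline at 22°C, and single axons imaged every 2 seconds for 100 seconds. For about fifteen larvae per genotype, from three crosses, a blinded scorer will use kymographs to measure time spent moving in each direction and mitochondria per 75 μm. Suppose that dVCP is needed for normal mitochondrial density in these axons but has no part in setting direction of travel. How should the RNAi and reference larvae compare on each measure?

One concern is whether the recording captures movement adequately. At roughly 0.2–1 μm per second, a mitochondrion moves 0.4–2 μm between frames, against a typical spacing of very roughly 5–15 μm. Tracks should therefore be easy to follow, and 100 seconds allows 20–100 μm of travel. Long pauses will be truncated, but similarly in each genotype.

A second concern is that density could leak into the direction measure. Halving the number of mitochondria would halve the traffic passing a point, but would not alter the fraction of time each spends moving either way. Crowding would merge tracks only as spacing approached about a micrometre, requiring a severalfold increase. Even at five mitochondria per segment, fifteen larvae supply about 75 tracks from one axon each, so lower density mainly costs precision.

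Both RNAi lines should therefore differ from the reference in mitochondria per 75 μm, most likely showing fewer, although the supposition alone does not fix the sign. The size of the change may vary with knockdown strength. The balance of anterograde and retrograde time, calculated per mitochondrion and averaged per larva, should match the reference, as should the time spent in each direction if pausing is also unchanged.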